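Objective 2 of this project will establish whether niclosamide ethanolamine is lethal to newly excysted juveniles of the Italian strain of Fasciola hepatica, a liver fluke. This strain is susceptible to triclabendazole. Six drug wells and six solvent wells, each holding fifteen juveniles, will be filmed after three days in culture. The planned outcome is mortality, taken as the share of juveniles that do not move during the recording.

Mortality here rests on stillness, yet this salt immobilises Italian-strain juveniles while most still stain alive at three days. We will therefore label the video outcome motility inhibition. Straight after filming, we will wash the flukes three times in 37°C phosphate-buffered saline and stain with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes, in darkness at 37°C. Green-only means viable, red-only means dead, and ambiguous flukes are listed separately. Solvent controls must be green and killed controls (initially 40 µM triclabendazole, 72 hours) red. We will claim killing only where deaths exceed solvent levels across replicates.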